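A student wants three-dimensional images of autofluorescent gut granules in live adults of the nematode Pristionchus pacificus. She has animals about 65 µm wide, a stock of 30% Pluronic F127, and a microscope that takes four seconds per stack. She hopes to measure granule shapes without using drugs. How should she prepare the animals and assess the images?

What would most people try first, and why might it disappoint?

They would simply embed the worms and trust the set gel. Adult C. elegans, however, crawl roughly 100 µm in five seconds in it, and about 25 µm even with 40 µm spacers. Similar movement would distort her granules.

Which mount should she try?

In C. elegans, gel with 30 µm spacers restricts mid-body and tail motion to 1–2 µm per five seconds, though the nose moves and internal structures shift a few microns. She should suspend 30 µm polystyrene beads in the F127 at 4°C and apply it to a coverslip and around worms in 10 µL of buffer. Within two minutes, she should press down evenly to one bead layer, then allow setting at room temperature.

How will she know whether it suits her species?

Even C. elegans results differ from lab to lab, so she needs brief Pristionchus time-lapses with and without compression, comparing four seconds of granule movement with the finest detail required. She should make that comparison her first short session.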